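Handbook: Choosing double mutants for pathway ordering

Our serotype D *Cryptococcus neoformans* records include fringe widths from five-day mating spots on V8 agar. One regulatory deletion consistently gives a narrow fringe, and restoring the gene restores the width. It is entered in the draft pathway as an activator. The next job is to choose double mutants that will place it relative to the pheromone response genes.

A fringe width comes from days of growth at the edge of a crowded spot, and it does not record when filamentation began. A cross missing a repressor can start by about 8 hours and still end with a narrow fringe, possibly because its response also ends sooner. The activator label could therefore be backwards, and complementation would not reveal that. Settle it before building strains.

1. Coat slides with a thin film of V8 agar so that cells can be viewed directly.
2. Mix partners equally and pilot several dilutions. Choose one that separates interior cells while allowing wild type to filament, and match counts across strains.
3. Load one end and tilt to spread. Incubate at 26°C with matched lighting, keeping the film moist. Include ordinary spots for comparison and each parent alone, since derepressed cells may filament without a partner.
4. Observe at roughly 8–9, 18 and 44 hours. Time the first look so that wild type has barely started, because a day's wait can hide early onset.
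5. Photograph sparse interior fields of similar density at 100–200×, and divide filaments by cells or microcolonies. This is the main readout. Log edges separately, and disregard basidium timing, which may not shift.
6. Assign the direction. An earlier start with more interior filaments indicates a repressor, while a later start with fewer supports an activator. A narrow fringe alone leaves it open.
7. Confirm that overexpression does the opposite and that pheromone transcripts agree. Sample every 3 hours from mixing to 12 hours and again at 24, since a lone late sample can miss an early peak.
8. Choose the double mutants. Ordering needs contrasting phenotypes, so combine a repressor deletion with a filamentation-defective pathway deletion, and score it the same way.

The evidence is largely qualitative and concerns one regulator, and other laboratories report mixed results. Compare your own slides and spots before revising the pathway.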